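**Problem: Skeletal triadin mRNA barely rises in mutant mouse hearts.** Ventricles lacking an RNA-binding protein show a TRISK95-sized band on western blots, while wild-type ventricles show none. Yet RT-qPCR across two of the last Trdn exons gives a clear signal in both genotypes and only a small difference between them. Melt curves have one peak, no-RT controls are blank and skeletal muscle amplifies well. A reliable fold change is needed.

Targeting the last exons is customary, but in heart they are not unique to the long mRNA. The internal Trdn-as promoter also drives a non-coding sense RNA whose unannotated first exon splices onto them. Its identical amplicon inflates the wild-type baseline and compresses the fold change.

**Remedy:** Move the forward primer upstream of that promoter. Amplify a spliced product from the last shared sequence, around exon 8, into skeletal-specific exons 9–10, avoiding the cardiac-specific end. Recalculate induction with this pair. Keep the western blot, because the new assay can also detect TRISK51.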